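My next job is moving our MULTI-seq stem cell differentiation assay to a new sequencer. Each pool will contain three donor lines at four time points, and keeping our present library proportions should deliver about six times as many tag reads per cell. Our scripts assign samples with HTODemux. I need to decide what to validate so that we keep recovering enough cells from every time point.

Ordinarily I'd keep the scripts and welcome the reads, but past an optimum, HTODemux and GMM-Demux increasingly call singlets doublets, perhaps by scoring background as signal. CellPlex-tagged lung tumour cells suffer this, so MULTI-seq deserves a check.

I'll run HTODemux and deMULTIplex2 on identical barcodes at 1%, 10%, 50% and 100% of tag reads, watching for doublets that keep climbing under only one. I'll also count unassigned cells and use donor genotypes to find missed doublets. Neither hashedDrops nor hashSolo is as safe a replacement. If deMULTIplex2 passes, I'll adopt it and cap depth where assignments stop improving.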